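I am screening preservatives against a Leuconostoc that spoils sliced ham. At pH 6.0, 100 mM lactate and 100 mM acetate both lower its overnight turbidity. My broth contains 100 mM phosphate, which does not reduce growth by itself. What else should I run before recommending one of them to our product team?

Repeat lactate, acetate and acid-free cultures at 0, 10, 50 and 100 mM phosphate, all starting at pH 6.0. An otherwise harmless buffer can magnify or reverse an acid's effect, so your winner might depend on phosphate. Do not equalize sodium, since extra salt might deepen inhibition.

Express blank-corrected turbidity relative to the acid-free culture at each level, and record final pH. Base your recommendation on the weakest buffer that holds pH, provided adjacent levels agree. Otherwise, report them separately. The interaction may not occur in your organism, and this comparison will tell you.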